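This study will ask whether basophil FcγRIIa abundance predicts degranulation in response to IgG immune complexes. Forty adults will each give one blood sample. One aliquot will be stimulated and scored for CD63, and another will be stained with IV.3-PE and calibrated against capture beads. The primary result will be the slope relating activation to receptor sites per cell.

The predictor will come exclusively from tubes pre-blocked for FcγRIIb. Saturating IV.3 binds this inhibitory receptor as well, and it greatly outnumbers IIa on basophils. Unblocked values would mix receptors with opposing functions and could flatten or reverse the slope. Neither antibody dilution nor background subtraction would recover the true count.

For every participant, washed cells on ice in azide buffer will receive validated Fc block, followed by unlabeled aglycosylated 2B6 (N297Q) at 10 µg/mL for 15 minutes. Saturating IV.3 will then be added directly for 20 minutes. Stimulation aliquots will receive neither blocker.

Signals will be converted using that day's log-log bead curve, less the converted fluorescence-minus-one background. CD63 positivity will be regressed on the resulting antibody-binding sites per cell.

Because evidence on the cross-reaction is inconsistent across laboratories, we will also run a companion tube without 2B6 and report the difference. A run will be accepted if blocking brings B cells close to background and leaves monocytes essentially unaffected. Residual B-cell staining will prompt restaining with more 2B6.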